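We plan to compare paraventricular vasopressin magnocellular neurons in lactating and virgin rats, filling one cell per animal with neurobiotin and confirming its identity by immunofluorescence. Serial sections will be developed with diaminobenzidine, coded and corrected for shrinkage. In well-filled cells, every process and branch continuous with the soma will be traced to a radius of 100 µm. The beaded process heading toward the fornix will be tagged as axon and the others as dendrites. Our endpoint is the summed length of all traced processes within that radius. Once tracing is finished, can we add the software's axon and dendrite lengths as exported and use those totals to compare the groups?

The main thing that could go wrong with the labels is that magnocellular dendrites can also be beaded, and the axon often arises from a proximal dendrite, so your rule may sometimes tag the wrong process. That could move 100 µm or so between categories, a large error for either one in a cell with only a few hundred micrometres of processes inside your radius. Your endpoint is their sum, however. Whatever the axon loses, the dendrites gain, and because you trace every process to the same boundary regardless of its tag, the total changes by exactly zero. An axon arising from a dendrite is no different, since each traced segment carries one tag and is counted once.

Errors that alter the amount traced matter more in principle. Incomplete filling could hide branches, but a small tracer such as neurobiotin spreads over 100 µm within minutes, and you are restricting the analysis to well-filled cells. Sections can lose half or more of their thickness during processing, which would appreciably shorten steeply running processes, but you already correct for shrinkage. Joining serial sections may cost a few micrometres per crossing, which is small beside the total and should be similar in both groups. Coding keeps judgments about faint branches from following group identity.

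Somata also enlarge during lactation. If your radius is measured from the soma's centre, an extra 2 or 3 µm of somatic radius removes that much from each of roughly three stems. This amounts to a few percent of the total, well below the change from gaining or losing a typical branch. With one cell per animal, your totals are also independent observations, and immunofluorescence keeps oxytocin cells out of the comparison.

Yes, you can add the exported axon and dendrite lengths and compare the groups as planned. Misidentifying the axon poses no risk to total process length within 100 µm.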